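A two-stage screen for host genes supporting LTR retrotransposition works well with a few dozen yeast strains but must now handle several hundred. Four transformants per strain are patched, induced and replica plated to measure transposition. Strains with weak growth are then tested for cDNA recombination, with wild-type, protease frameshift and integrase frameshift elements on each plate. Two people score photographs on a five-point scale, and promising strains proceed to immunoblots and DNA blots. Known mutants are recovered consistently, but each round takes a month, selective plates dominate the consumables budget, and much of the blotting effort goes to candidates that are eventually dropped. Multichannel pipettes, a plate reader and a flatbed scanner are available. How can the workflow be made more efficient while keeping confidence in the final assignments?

I'd make the first pass cheaper and add a quantitative check before blotting, since weak candidates are currently being eliminated at your most laborious step.

- Array strains in 96-well format and spot 3 to 5 µL at similar densities onto rectangular plates. Start with two transformants, retaining the other two, and advance a strain if either looks low.
- Keep all three controls on every plate, and include a nonselective copy to distinguish poor growth from poor transposition.
- Scan at fixed times before spots saturate, and normalise intensity to growth and the plate's wild type. Reserve human scoring for flagged spots.
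- Retest hits with all four transformants, running transposition and recombination dilutions from the same induction. Use the plate reader to match densities, and count events per viable cell.
- Add stable integrase active-site mutants to the retest, and set the recombination cutoff for integration candidates just below their mean. In Tf1, integrase protein promotes recombination without catalysis, so a frameshift baseline lets earlier defects through. For other elements, first check that these controls make normal cDNA.
- Freeze induced pellets at the retest, but blot only strains with a reproducible defect, starting with Gag and integrase immunoblots.

Before switching, run a few dozen previously scored strains blind, including weak mutants, and choose a permissive first-pass cutoff that recovers them all. If spotting proves noisy, keep patches and adopt just the scanning and retest. Review why past candidates were dropped, and move that check earlier.

Stagger batches weekly, since incubation times won't shrink much, and retest about 5 to 10% of negatives to estimate misses. Base final assignments on four transformants, blots, and complementation or an independent deletion.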